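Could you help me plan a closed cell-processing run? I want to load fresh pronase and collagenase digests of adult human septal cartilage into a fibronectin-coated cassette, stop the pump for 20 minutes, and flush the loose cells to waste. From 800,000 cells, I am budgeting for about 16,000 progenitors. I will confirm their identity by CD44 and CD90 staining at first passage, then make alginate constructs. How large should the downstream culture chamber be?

Probably far larger than you think, and you may not need the capture step. Fibronectin holds about half of this kind of digest after 20 minutes, and I wouldn't count on a cassette making it more selective. Success with selection varies from lab to lab, so make your first runs a test of whether it helps.

1. **Keep three populations from every donor.** This matters most. Set aside some digest before loading, collect the flush, and recover the retained cells. Grow all three at equal density in the same medium.

2. **Measure capture against a blank.** Run a BSA-coated cassette with identical timing and flushing. Retention near half on fibronectin, with little on BSA, means fibronectin binding is widespread. Similar retention in both suggests that cells are sticking nonspecifically.

3. **Size the chamber.** If capture is high, try 55% as a starting estimate, with room for 35–70%. For your load, that is 440,000 cells, ranging from 280,000 to 560,000. Divide by your seeding density to get the area, and revise it after your first digests. If capture is low, use the figure you measure.

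4. **Stain the fresh digest, then all three cultures at first passage.** Most cells become CD44 and CD90 positive however they were handled, so your proposed identity test cannot demonstrate enrichment. A shared rise points to culture. A change confined to retained cells might come from selection or from contact with fibronectin.

5. **Compare performance.** Measure growth, glycosaminoglycan, type I and II collagen expression, and bone, fat and cartilage differentiation. Expect no detectable benefit from capture in early growth, or in glycosaminoglycan after three weeks in alginate without chondrogenic supplements. With added growth factors or long expansion, the question is open. Findings conflict on collagen and on whether unattached cells make bone and fat, so the fractions may still differ.

Design the process around unsorted digest, and include the cassette only if it gives you better constructs.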